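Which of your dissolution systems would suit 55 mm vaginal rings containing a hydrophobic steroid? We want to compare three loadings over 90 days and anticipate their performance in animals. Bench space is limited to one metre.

I don't sell equipment, but I'd choose a benchtop orbital shaking incubator, with each ring in its own sealed bottle. Many are 50 to 70 cm wide, and bottles limit evaporation over 90 days. Look for room for 18 bottles, giving six rings per loading, and check lid clearance and continuous running capability.

Use 250 to 500 mL glass bottles or jars with mouths of at least 60 mm, suspending each ring on inert thread. Start with 100 to 200 mL at 37 °C and 60 rpm, replacing the medium daily and increasing the volume over weekends. Buffer with 0.5 to 1% sodium lauryl sulfate is a reasonable first medium, provided concentrations stay below a third of saturation.

For anticipating animal performance, the medium matters more than the instrument. Sink conditions can separate loadings that perform identically in vivo, where a hydrophobic steroid may saturate the scant fluid and cap release. Allow nine more positions for triplicates in simulated vaginal fluid at your species' pH. Overlapping curves there warn of this ceiling, but a bottle can saturate when the animal does not, so check both methods against plasma levels and residual ring content in a small animal pilot. Use the amount lost from worn rings to scale bench release separately for each loading.

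A flow-through system (USP Apparatus 4) is worth considering if unattended sampling is essential, but it typically holds only seven samples, and you would need cells that accept your rings uncut.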